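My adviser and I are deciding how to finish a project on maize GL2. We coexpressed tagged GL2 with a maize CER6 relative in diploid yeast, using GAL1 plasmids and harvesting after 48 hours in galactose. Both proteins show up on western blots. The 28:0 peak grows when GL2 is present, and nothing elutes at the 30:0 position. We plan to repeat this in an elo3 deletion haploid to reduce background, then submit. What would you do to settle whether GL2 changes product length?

The customary way to secure a negative is to confirm expression and remove the host's competing elongase, but neither step makes this one conclusive. Maize pairs can be expressed in deletion haploids and still give no extension, whether because of the deletions or the ploidy. More importantly, your plan keeps the induction regime, which can itself leave a pair at 28:0 when it is capable of 30:0. You could get two matching negatives and still be wrong.

Keep your diploid, provided its native elongase is intact, and proceed as follows.

First, move both coding sequences behind GPD (TDH3) on high-copy plasmids. Build four strains carrying empty vectors, synthase only, GL2 only, and the pair.

Second, grow them in triplicate in selective glucose medium for 72 hours at 30°C. Do not keep your old harvest time for convenience. It is not known whether promoter, sugar or duration makes the difference, so adopt all three.

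Third, run a dilution series of standards for 30:0 and longer acids. An empty stretch of baseline means little until you know that a trace would register.

Fourth, tabulate the summed very long chain fatty acids separately from the maximum length. Your larger 28:0 peak counts toward amount. Extension requires a longer product in the pair and in none of the three controls.

Fifth, reproduce the outcome in another wild-type diploid.

If the regimes disagree and you want to know why, compare GAL1 on galactose, GPD on galactose and GPD on glucose, sampling each at 48 and 72 hours. GPD is not a universal requirement, as Arabidopsis pairs can extend after induction.

Until then, your draft should give the promoter, medium, time and host and say that they may conceal extension. Even a positive needs support from mutants or complementation, since maize reaches about 34 carbons and this yeast assay only about 30.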